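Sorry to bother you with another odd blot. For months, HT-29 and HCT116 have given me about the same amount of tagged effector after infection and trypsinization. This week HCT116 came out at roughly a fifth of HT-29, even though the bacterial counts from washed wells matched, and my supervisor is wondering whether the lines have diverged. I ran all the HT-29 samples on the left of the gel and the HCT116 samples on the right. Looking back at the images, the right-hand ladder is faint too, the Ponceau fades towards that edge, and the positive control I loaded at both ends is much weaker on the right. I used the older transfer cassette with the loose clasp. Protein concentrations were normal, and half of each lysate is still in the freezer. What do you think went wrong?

This looks like uneven transfer, most likely because the loose clasp let the right side of the sandwich lose contact. The ladder, Ponceau and identical positive control all fade on that side, which a change in HCT116 could not cause. Because all the HCT116 samples were there, the transfer gradient looked like a cell line difference. Nothing here suggests the lines have diverged.

You can settle it with the frozen lysates, without another infection:

- Use a cassette that closes firmly, with fresh buffer and pads thick enough to hold the stack snugly. Roll out bubbles and keep the whole gel submerged.
- Load your usual amount, alternating HT-29 and HCT116, with ladder and positive control at both ends.
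- Image the Ponceau before blocking, and proceed only if it is even. Staining the gel with Coomassie afterwards will reveal any protein left behind.
- Quantify an unsaturated exposure against total protein, and check that the two positive controls agree, ideally within about 20%.

Thaw the lysates on ice and load only what you need, keeping some back. If they are scarce, test the cassette first with a spare lysate across every lane.

I expect the lines to come out about level again. If the fade persists in a good cassette, replace flattened pads, check that the membrane wets evenly, and inspect the electrodes or borrow another tank. Only if HCT116 is still low on an evenly transferred blot would I repeat the infection, alongside an earlier-passage vial, and consider mycoplasma testing and authentication.

I wouldn't try to rescue the original numbers by normalizing, since transfer loss that severe need not affect all proteins equally. For your supervisor, show the Ponceau beside the two positive control bands and explain that the same sample gave different signals depending on its position. And take that cassette out of circulation before it catches someone else.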